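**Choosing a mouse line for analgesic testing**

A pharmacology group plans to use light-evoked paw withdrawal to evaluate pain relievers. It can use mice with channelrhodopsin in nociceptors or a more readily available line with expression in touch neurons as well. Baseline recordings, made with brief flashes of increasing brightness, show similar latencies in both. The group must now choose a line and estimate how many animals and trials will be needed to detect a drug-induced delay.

Test both lines with a slow ramp as well as pulses, and measure how much each animal's latency varies before planning numbers. Pulses drive afferents in synchrony, so agreement under pulses may not extend to gradual stimulation. A line that scatters widely under ramps can produce long delays without any drug and will need more replication in that assay.

Use a mounted source and a constant spot. Estimate individual 50% thresholds from five 100 ms pulses at each of five intensities, beginning low, since a 5 mm spot may be effective below 0.5 mW/mm². Add three pulses at each of several suprathreshold levels.

Define the ramp as I(t) = Imax × t/(15 s). Pilot a single Imax for all animals, aiming for withdrawal at about 1–2 s in the faster line. Deliver a minimum of seven ramps per mouse, counterbalanced with pulses and at least two minutes apart. Record throughout and switch off at withdrawal. Neither the target nor the interval has been optimized.

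Calculate a ramp median and a coefficient of variation, SD divided by mean, for every mouse, and compare lines on both with the animal as the unit. Censor nonresponses at 15 s and state their frequency. Inspect each waveform's cumulative distributions with individuals marked. For pulses, give separate proportions and latencies on either side of the histogram's trough, usually near 75 ms. Then choose the line and sample size using the variability under the waveform that drug testing will employ.

Verify continuous paw illumination on late trials, stability across the session, and the absence of heating responses in opsin-negative mice exposed to the whole ramp. Score licking and guarding between trials, because delay alone does not establish pain relief. Ramps have had little independent validation and may desensitize the opsin, so let local baselines decide. Pulses remain suitable for thresholds and precise reflex timing.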